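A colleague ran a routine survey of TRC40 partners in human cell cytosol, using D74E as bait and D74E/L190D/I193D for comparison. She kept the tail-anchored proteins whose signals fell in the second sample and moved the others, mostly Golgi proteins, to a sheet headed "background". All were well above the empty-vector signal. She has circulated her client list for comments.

The background sheet needs another look, because it may contain real clients. The filter assumes that two aspartates shut the groove completely. They do displace ordinary clients, but golgins with a central transmembrane histidine can bind as well as before, or better.

She should read the transmembrane segment of every rejected protein and flag central histidines. Knowing which proteins have backup targeting routes will not help, since Sec61β has them and is still displaced.

She should then repeat the pull-down with D74E/L190K/I193K alongside both original baits. For each protein, she should divide by bait signal, compare with D74E, and look for gains as well as losses. Blots should confirm the calls, because mass spectrometry can understate differences. Proteins lost with aspartates stay on her list. Those lost only with lysines join it as likely charge-sensitive groove binders. Those retained by both may bind another way, perhaps through chaperoning.

The idea that a negative patch accommodates the histidine rests on three related golgins. She can test it by mutating that residue.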